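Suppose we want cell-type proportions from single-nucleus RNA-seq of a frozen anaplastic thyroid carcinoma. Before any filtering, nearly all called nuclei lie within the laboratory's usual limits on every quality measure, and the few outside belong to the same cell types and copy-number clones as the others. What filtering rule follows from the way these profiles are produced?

Each profile combines nuclear RNA with whatever accompanied the nucleus into its droplet. Nuclei have no mitochondria, so mitochondrial counts measure accompanying material, which motivates a limit near 5%.

That limit distorts proportions when it removes some populations preferentially. This is a danger in those anaplastic thyroid tumors where most nuclei, probable cancer cells among them, are high in mitochondrial RNA.

Here the excluded set is small and mirrors the retained set, so subtracting it loses no lineage or clone. Apply the ordinary 5% cutoff and calculate the proportions.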